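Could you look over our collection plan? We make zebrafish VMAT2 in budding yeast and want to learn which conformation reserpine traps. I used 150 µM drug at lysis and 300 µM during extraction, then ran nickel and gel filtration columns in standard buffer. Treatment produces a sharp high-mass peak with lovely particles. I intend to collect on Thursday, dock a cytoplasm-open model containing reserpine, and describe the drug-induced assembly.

A quick docking could put reserpine into an empty pocket and mistake yeast proteins for extra transporter subunits. Even this persistent inhibitor may be missing after drug-free purification, and a size shift cannot settle either question.

The essential change is to split your purified peak. Give half 100 µM reserpine, keeping it in molar excess, for two hours on ice. You do not need to recreate a proton gradient. Freeze both halves and compare their pockets and conformations. Interpret the half without added drug from an empty, lumen-facing, partially occluded model, adding ligand only where you see it.

Before Thursday, inspect the peak for color and extra bands, and request a mass spectrometry search against yeast. If you find a homogeneous host complex, its bulk may improve alignment, so retain both doses. Follow up with colocalization, co-immunoprecipitation and comparison to partner-free structures to assess relevance and distortion.

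Support for this approach is limited, and not every lab sees the same behavior. Treat your two maps as the test for your construct.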